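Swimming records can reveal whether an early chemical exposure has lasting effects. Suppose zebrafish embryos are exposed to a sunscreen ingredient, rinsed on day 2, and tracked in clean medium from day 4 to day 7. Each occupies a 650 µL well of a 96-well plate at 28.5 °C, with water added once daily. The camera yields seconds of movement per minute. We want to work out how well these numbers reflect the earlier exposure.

Movement reflects both a larva's history and its present surroundings. A well containing an amount of salt S in volume V has concentration S/V. Evaporating a fraction f of the water leaves the salt behind, giving S/[V(1 − f)]. A 10% loss thus raises concentration by about 11%.

Adding water resets f to zero, after which it grows again. Every larva therefore experiences a slow rise, a sharp fall, and a disturbance each day. Constant concentration requires keeping f near zero throughout, which means closing the well.

To do so, fill to rim level, dry the rims, and press optical qPCR film around all wells in every group. Set detection thresholds with it attached, and leave it until filming ends. Trapped bubbles can corrupt the movement signal, so load surplus larvae and exclude wells showing bubbles or leaks at either end of the run.

This arithmetic says nothing about oxygen. Practical experience indicates that larvae tolerate these conditions and suggests more durable behavior, though salinity's role remains untested. Check in a pilot that both exposed and control larvae stay healthy.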